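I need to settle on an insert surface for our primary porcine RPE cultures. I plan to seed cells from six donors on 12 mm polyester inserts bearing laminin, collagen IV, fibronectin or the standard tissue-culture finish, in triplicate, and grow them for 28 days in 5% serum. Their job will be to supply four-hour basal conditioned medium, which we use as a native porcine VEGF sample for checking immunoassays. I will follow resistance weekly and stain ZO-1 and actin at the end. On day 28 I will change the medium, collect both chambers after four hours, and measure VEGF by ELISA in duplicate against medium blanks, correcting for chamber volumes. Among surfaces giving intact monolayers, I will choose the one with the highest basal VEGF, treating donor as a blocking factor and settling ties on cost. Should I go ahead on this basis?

High basal VEGF could mean several things besides a surface that supports better RPE. One coating might simply carry more cells, or leave them mildly stressed and secreting more. That would matter if I were making a claim about physiology, but I only need native porcine VEGF in a tube, and either route supplies it.

Leakage from the apical chamber could also raise the basal reading. However, RPE usually secretes more basally, I am choosing only among monolayers that pass on resistance and ZO-1, and measuring both chambers with volume correction will show any odd distribution. Whatever did cross would still be porcine VEGF.

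The explanation that would hurt is signal that never came from the cells. Serum could contribute cross-reacting material, but the medium blanks measure that. Growth factor carried in with a coating would escape those blanks, yet after 28 days of feeding it is very unlikely to release much into a fresh four-hour collection. Fibronectin or deposited matrix might retain some heparin-binding VEGF, but what remains soluble is what I can harvest, so that loss properly counts against the surface. I am measuring the actual product, at the age and collection time I will use.

Donors will probably differ more than surfaces do. Putting every surface on all six and blocking by donor handles this, with the triplicates contributing one mean per donor and surface. I could still miss a small difference, particularly as the cells will have laid down their own matrix by then, but a difference that small would hardly affect supply.

I'll go ahead as planned. If the intact surfaces tie, the cheapest wins, even if that is the plain tissue-culture finish.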